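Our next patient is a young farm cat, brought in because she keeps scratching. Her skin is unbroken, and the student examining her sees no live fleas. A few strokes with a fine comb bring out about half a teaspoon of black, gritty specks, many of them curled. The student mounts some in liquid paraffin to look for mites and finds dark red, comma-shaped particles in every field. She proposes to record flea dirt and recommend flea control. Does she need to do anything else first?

She can go ahead. Think about when a slide lets us down. It happens when a sample holds just one or two fragments of flea dirt, which hide among the other debris and leave us with a false negative. That is the familiar difficulty with a dog whose brushings look almost clean. In that case, we halve the dry material, wet one portion on blotting paper, read it for reddish halos after ten minutes of drying, and accept a positive from either the paper or the slide.

Now look at what came off this cat. There is half a teaspoon of material, and characteristic particles fill every field. Nothing here is scarce enough to be overlooked. With moderate or heavy contamination, either test usually suffices, and a paper result could not overturn what she has already identified.

So she records flea dirt as present and recommends flea control. She then finishes scanning the coverslip in rows at ×40, with the condenser lowered, because she still has to find out whether there are mites or eggs.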